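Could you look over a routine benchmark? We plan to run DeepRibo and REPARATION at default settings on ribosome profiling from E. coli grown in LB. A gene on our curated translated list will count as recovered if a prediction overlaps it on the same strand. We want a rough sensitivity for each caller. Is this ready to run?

Your rule gives credit for a whole gene on the strength of any piece of it. That inflates a score when the method being judged often returns only pieces. Ribo-TISH does so on bacterial data, mostly calling short nested fragments that can even share the gene's stop. Scoring it takes substantial reciprocal overlap, such as 70%, and a comparison of loose and strict thresholds.

Your two callers, however, were built for bacteria and generally predict full-length ORFs. Their sensitivity changes little as the overlap requirement tightens, so the simple rule will serve for a rough figure. Run it as planned, counting each gene once.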